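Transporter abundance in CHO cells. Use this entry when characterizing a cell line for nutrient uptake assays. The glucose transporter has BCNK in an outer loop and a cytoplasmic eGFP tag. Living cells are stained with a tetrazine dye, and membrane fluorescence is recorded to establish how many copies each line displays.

The dye signal comes only from copies that react during staining. For one IL-4 receptor site with tetrazine-Alexa568 on HEK293T cells, the reaction slows sharply after 1-2 minutes, leaving about a fifth labeled at five minutes. Labs differ in what they find, so test this transporter.

1. Stain chilled cells with 1.6 µM dye on ice for 2, 5 and 30 minutes, since higher doses can harm them. Include BCNK-free cells for background.
2. Measure eGFP and dye brightness per molecule by fluorescence correlation spectroscopy at your imaging settings. To remove quenching, first react 100 nM dye with 500-fold excess BCNK for 30 minutes.
3. In 15-40 cells, divide each membrane count rate by its brightness to get molecule numbers.
4. Take 0.8 × dye number ÷ eGFP number as the labeled fraction, because some eGFP is dark.
5. If labeling approaches 100% in healthy cells, use the shortest sufficient stain. If it slows far below that, fix dose, timing, cell density and washes, and divide counts by the fraction.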